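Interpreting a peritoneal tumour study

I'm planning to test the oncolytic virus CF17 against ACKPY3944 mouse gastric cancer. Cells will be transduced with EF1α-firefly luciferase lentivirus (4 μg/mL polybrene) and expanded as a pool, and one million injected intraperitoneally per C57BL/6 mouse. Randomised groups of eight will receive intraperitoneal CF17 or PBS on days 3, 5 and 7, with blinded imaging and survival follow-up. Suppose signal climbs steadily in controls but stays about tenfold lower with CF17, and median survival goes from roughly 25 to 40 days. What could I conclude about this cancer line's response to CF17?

The main thing to weigh is whether the luciferase-labelled cells fairly represent the original line. A single clone could be unusually sensitive by chance, but a transduced pool averages over many cells and insertion sites. Luciferase is also a foreign protein in an immunocompetent mouse, so it could provoke rejection. However, both groups receive the same cells, and steadily rising signal with death at around 25 days in controls would show that the tumour grows aggressively despite the label. Treatment might enhance some immunity to luciferase, but this is a fairly weak antigen in C57BL/6 mice and an unlikely explanation for an effect of this size.

Light output can also fall without tumour loss, for example if infection suppresses reporter expression or ascites dilutes the luciferin. Neither would make the mice live longer. A sustained tenfold difference together with about 15 extra days of median survival, a 60% increase, gives two different measures pointing to real tumour control. Randomisation and blinding support attributing that to treatment, and eight mice per group can reasonably detect such a large effect, with a log-rank test quantifying the survival evidence.

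You could conclude that ACKPY3944 peritoneal tumours respond to CF17 in this model. Intraperitoneal treatment begun on day 3 substantially restrains tumour burden and prolongs survival, whether through direct oncolysis, virus-stimulated immunity or both.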